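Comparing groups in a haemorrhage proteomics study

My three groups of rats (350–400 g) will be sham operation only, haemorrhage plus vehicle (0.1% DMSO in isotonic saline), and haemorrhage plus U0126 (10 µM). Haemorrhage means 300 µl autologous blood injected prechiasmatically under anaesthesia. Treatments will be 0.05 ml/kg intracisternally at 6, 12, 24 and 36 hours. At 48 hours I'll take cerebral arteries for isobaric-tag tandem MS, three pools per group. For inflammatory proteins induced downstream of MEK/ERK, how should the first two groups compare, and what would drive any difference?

I see two differences between these groups, the blood and the vehicle injections, so I want to compare their sizes. At 0.05 ml/kg, each dose is 17.5 to 20 µl and contains about 0.02 µl of DMSO. Mixed into roughly 300 to 400 µl of cerebrospinal fluid, that gives about 0.005%, or under 1 mM. The fluid turns over in roughly two to three hours, so doses six to twelve hours apart should not accumulate. Even the undiluted 0.1% is generally well tolerated by cells, making DMSO an implausible driver of arterial inflammation.

Could the injections themselves matter? Each adds only about 5 to 7% of the fluid volume, equivalent to less than ten minutes of production. Repeated punctures or a catheter could cause some local irritation, which the sham will not capture unless access is matched. Against that, I set 300 µl of blood, approaching the entire fluid volume, which acutely raises intracranial pressure, reduces perfusion and leaves clot around the sampled arteries for days. I would expect that insult to dominate comfortably.

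So I expect MEK/ERK-dependent inflammatory proteins to be higher in haemorrhage plus vehicle than in sham at 48 hours. The drivers would be the initial pressure and flow disturbance, transient ischaemia and continuing exposure to blood products, which activate signalling in the vessel wall. IL-6, IL-1β, iNOS and MMP-9 are plausible examples, although scarce cytokines may escape detection and isobaric tagging may understate fold changes. The vehicle should contribute very little.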